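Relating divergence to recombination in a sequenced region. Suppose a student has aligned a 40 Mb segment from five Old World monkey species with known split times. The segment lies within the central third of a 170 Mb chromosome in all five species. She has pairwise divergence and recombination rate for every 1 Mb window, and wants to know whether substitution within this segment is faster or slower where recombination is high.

When windows span a whole chromosome, rapidly diverging, highly recombining ends can make a negative interior relationship appear positive. Support for that effect is mixed, so check it whenever ends are sampled. Here every window is already interior, and there is nothing to trim.

The student should use all forty windows, calculate each pair's covariance between divergence and recombination, and plot it against split time. Half the slope estimates the covariance between substitution rate and recombination. She can read its sign in the usual way, as a description of this segment.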